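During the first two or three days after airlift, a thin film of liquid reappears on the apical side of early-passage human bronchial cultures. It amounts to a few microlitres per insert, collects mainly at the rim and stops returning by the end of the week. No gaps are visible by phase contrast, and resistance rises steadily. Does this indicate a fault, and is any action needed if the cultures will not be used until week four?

No, this is normal. For the first few days after airlift, the tight junctions and the ion transport that absorbs surface liquid are still maturing, so a little fluid seeps through and gathers in the meniscus at the rim. Rising resistance, an intact sheet and a surface that stays dry by the end of the week all show that the barrier is forming properly.

Just aspirate any film gently at routine feeds, without touching the membrane, and keep changing the basal medium every two to three days at the recommended volume. Cultures used at week four will be unaffected.

From about week two the surface may look glossy again as mucus appears, which a weekly ten minute wash with warm PBS containing calcium and magnesium will clear. You would only need to investigate if medium began flooding a previously dry insert, especially with holes or a sharp fall in resistance.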